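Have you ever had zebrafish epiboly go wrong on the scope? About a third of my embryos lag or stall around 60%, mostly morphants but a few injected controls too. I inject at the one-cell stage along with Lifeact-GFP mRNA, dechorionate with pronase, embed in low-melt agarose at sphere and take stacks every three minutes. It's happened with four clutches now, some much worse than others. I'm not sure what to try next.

Stalling on the scope is a common problem, and my best bet is that agarose confinement and pronase damage are tipping over embryos already weakened by the morpholino. The affected controls suggest a handling contribution, but the excess in morphants could still be a real phenotype.

To separate these, split one clutch into uninjected, control-injected and morphant groups. Keep some of each in their chorions, some dechorionated but free, some mounted on the scope but unilluminated, and some imaged. Score them all when untouched siblings reach 80 to 90% epiboly, and see which step introduces the lag.

1. If it appears with mounting, drop to 0.3 to 0.5% agarose, cooled to about 30°C before adding embryos. Stiff gel resists their shape changes, and hot gel injures them.
2. If it follows dechorionation, shorten the pronase treatment and rinse thoroughly, or use forceps. Use glass pipettes and agarose-coated dishes, and keep embryos submerged because air contact ruptures the yolk.
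3. If injected controls lag in their chorions, titrate Lifeact-GFP down to about 50 pg, since excess perturbs the actin that drives epiboly. Calibrate every needle to 1 nl, as dose variation could explain your bad clutches.
4. If only morphants lag in their chorions, run a dose series and confirm with mRNA rescue or a mutant, because epiboly delay is also a common sign of morpholino toxicity.
5. If only imaged embryos stall, reduce laser power and slice number, or try five-minute intervals.

Measure the temperature in the dish too, aiming for 28.5°C, and discard clutches whose untouched embryos develop poorly. If softer gel still causes trouble, rest the embryos in agarose wells under medium.

Meanwhile, look at the margin in your existing movies. Deep cells stalling while the enveloping layer advances suggests an adhesion or intercalation defect, whereas both stopping together points toward the yolk cell or confinement.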